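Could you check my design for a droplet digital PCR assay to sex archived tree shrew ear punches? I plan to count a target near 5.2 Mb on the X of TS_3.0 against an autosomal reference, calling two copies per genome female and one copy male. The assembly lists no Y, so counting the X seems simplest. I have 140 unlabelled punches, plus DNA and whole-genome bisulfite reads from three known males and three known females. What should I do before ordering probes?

Picking a target by its chromosome label assumes that females carry it, and yours probably fails that test. In TS_3.0, the X block at about 4.54–6.14 Mb has DNA reads in males and none in females, likely because it is misassembled Y. An assay specific to it would give your females zero copies.

Choose the target from your existing reads instead.

1. Calculate depth in windows across each candidate, keeping sites with no coverage. Requiring reads in both sexes would erase the signal.
2. Divide each animal's values by its autosomal depth, then divide the female mean by the male mean.
3. Read ratios near two as fitting X-specific sequence, near one as autosomal or pseudoautosomal, and below about 0.3 as candidate Y. That cutoff is a starting point for bisulfite windows, and a higher ratio does not exclude Y.
4. Confirm candidates by male-specific PCR on your known animals.

Order probes for a region with a ratio near two, and run the six known DNAs before the punches.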